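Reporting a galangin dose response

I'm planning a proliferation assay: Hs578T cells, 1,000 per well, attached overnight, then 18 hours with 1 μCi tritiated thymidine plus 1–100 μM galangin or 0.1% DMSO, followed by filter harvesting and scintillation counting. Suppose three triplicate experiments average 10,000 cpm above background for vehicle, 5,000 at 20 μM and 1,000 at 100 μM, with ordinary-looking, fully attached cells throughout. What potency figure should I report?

A cell in this assay attaches overnight, then meets galangin and labelled thymidine together. Over the next 18 hours it incorporates label whenever it is in S phase, and the filter retains that DNA. The counts therefore sum DNA synthesis across the exposure, including any period before the drug takes effect.

Cell death could lower the counts, but explaining reductions of 50% and 90% would require extensive killing early in the incubation. That should produce obvious rounding, shrinkage or detachment. The cells remain attached and ordinary-looking, so death is an unlikely explanation, although later toxicity is not excluded.

The label itself could matter, since incorporated tritium can slow cycling and flavonoids can affect nucleoside uptake. However, all wells receive the same label for less than about one cycle, and only around 1% of it is incorporated, so depletion is negligible. Nothing here points to a transport effect, which would need checking by cell counts or DNA-content profiles only for a stronger claim about growth arrest.

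The figure to report is an IC50 of approximately 20 μM for inhibition of tritiated thymidine incorporation in Hs578T cells over 18 hours, with 90% inhibition at 100 μM and no visible toxicity. The two points imply a reasonable Hill slope of about 1.4. The final value and its uncertainty should come from fitting each experiment's full dose series, normalised to its own vehicle control.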